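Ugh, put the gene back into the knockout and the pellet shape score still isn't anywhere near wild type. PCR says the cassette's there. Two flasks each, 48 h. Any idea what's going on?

My best bet is that the cassette is present but poorly expressed, especially if the strain still resembles the knockout. Compare all three strains on plates, then consider these causes.

- If it looks mutant there too, suspect the insertion site, a short promoter or a mutation. Run RT-qPCR, sequence the insert and try two more transformants.
- If only liquid cultures differ, suspect flask variation or inoculum. Repeat in triplicate with equal, fresh spore counts and matched markers, imaging at 24 and 48 hours and checking the measured outlines. If your score is morphology number, compare diameter and aspect ratio separately and inspect pellet edges. Patchy return of normal hyphae can lower solidity and cancel improved roundness, which might hide partial rescue.
- If expression and sequence are fine but no transformant rescues, the knockout may have a second mutation or a disturbed neighbouring gene. Test an independent knockout.

Should you need to rebuild, restore the gene at its native locus.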